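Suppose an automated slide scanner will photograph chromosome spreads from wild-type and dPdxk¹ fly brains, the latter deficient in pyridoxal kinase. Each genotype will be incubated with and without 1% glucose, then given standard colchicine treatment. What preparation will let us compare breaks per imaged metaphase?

Scanning for metaphases presumes that colchicine removed the spindles, yet about two fifths of mitotic cells in glucose-treated mutants keep theirs. Therefore, stain parallel brains from every group for tubulin.

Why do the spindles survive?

Resistance requires glucose and depends partly on pyridoxal phosphate shortage, but the mechanism is unknown.

Supplying that cofactor improves arrest while suppressing the breakage being measured, so it belongs only in rescue controls. Tyrosine also roughly halves resistance. If spindles survive, give all groups 1.7 mM tyrosine throughout incubation, and confirm that breakage resembles that without it.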